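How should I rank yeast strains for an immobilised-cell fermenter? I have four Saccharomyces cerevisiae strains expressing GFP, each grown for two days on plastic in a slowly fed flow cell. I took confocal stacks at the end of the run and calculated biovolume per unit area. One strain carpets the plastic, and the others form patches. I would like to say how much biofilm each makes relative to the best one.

A ranking from those stacks could reward a strain for sinking. Yeast cells and flocs settle readily, and a slow feed may leave them where the microscope counts them as biofilm. The poorest adherers can be flattered most, in every replicate.

Repeat the run with a final flush. Using spare channels of your best strain, increase the flow in steps until nothing drifts and biovolume reaches a plateau, with the carpet still intact. Apply that rate and duration to all four strains, using complete medium at growth temperature, and record the ml/h and minutes.

Image the same fields before and afterwards. Rank strains by the biovolume remaining, and divide it by the starting biovolume to get each retained fraction. Back at the feed rate, add propidium iodide to check whether surviving patches consist of membrane-damaged cells.

Support for flushing is qualitative and comes from bacteria, so let your paired images show how much it matters in yeast. Keep both sets, because fragile but real biofilm can also wash away.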